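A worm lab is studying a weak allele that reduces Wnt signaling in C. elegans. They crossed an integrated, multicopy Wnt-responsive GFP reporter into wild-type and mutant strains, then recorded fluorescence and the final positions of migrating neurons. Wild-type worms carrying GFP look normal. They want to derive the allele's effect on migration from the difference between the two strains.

Score migration in both strains with and without the reporter, using Nomarski optics. Let baseline position be B. The allele adds M, the reporter R, and their interaction I. Subtracting the fluorescent strains gives

(B + M + R + I) − (B + R) = M + I.

Normal controls show only that R is small. I can still be large, because weakened cells may fail under a disturbance that healthy cells tolerate. The reporter-free difference gives M, and subtracting that from the fluorescent difference gives I. Define the defect and measure endogenous Wnt targets in reporter-free worms. Trust GFP only if I is negligible and migration could still worsen.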